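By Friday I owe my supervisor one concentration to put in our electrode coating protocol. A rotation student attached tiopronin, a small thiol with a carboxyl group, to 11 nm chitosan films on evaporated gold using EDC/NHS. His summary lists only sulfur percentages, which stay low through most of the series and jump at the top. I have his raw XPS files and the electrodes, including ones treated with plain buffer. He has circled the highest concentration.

That jump bothers me. Filling a limited supply of amines ought to give a curve that flattens. A late surge could mean that tiopronin is reaching the gold and dislodging chitosan. That is only a hypothesis, so I need to find out how much coating is left.

I will book the ellipsometer, measure the dry electrodes against the buffer-treated ones, and reprocess the surveys with Au 4f counted. Once thickness falls below that reference and gold starts rising, the concentration is too high. A 162 eV gold thiolate peak also rules a condition out. Simply stepping back to the last sample without that peak would be unsafe, because a film can already be coming off before I can detect sulfur on the metal.

Only the undamaged electrodes get a loading figure, calculated as sulfur percentage times the fraction of S 2p area at 164 eV. I will propose the start of that plateau, repeating scans if the signal is marginal. Friday's answer will be provisional until the film and its thiol have lasted a week in saline buffer at 37 °C.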